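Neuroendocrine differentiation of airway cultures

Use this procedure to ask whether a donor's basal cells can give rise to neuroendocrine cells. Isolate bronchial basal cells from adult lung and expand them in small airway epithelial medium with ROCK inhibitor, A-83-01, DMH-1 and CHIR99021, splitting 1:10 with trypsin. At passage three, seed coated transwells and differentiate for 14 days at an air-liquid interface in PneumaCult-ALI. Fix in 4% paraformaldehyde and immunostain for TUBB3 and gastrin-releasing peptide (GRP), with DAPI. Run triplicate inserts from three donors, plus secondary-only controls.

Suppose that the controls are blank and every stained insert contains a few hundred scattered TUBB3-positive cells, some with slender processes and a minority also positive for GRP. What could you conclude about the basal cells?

If this result were misleading, the likeliest place to look would be the isolation, because secondary-only controls cannot tell you where a correctly stained cell came from. Slender TUBB3-positive cells might be donor neurons, for instance. However, airway neuronal cell bodies lie in ganglia outside the epithelium, and the fibres within it have no nuclei. Any intact neuron would have to survive dissociation and repeated trypsinisation in epithelial medium, without dividing. Two or three 1:10 splits would dilute it another hundred- to thousandfold. Neurons cannot plausibly supply hundreds of cells in every insert, and neuroendocrine cells can extend processes themselves.

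Carried-over neuroendocrine cells are a better candidate, but they face similar arithmetic. Roughly, even if they made up 1% of the isolate, seeding 100,000 cells would deliver only one to ten per insert. They rarely divide, and would have to nearly keep pace with basal cells in a medium favouring basal growth to explain your counts. Staining an insert at the start of differentiation would check this, although I would expect it to be almost empty.

The remaining question is identity, since TUBB3 can appear in other epithelial cells. That matters for the exact count, but GRP in a subset, together with the scattered distribution and morphology, makes it unlikely that the whole population has been misidentified.

You can reasonably conclude that the expanded basal cells from all three donors can give rise to neuroendocrine cells under these conditions. The double-positive cells are the firmest evidence. The TUBB3-only cells are probably a GRP-negative or less mature neuroendocrine population, which chromogranin A or synaptophysin staining could confirm. This establishes capacity in culture, without showing that every basal cell has it or how often it is used in the lung.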